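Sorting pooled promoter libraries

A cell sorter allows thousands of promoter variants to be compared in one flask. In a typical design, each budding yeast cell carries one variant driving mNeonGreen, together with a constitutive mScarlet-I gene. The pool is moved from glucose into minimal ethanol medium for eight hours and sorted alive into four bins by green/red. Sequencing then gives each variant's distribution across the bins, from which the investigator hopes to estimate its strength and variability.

The sorting signal must be chosen before the library is built, because sequencing counts cannot reveal why a cell entered a bin. For this shift, let the variants drive mScarlet-I, and draw bins on red height divided by forward-scatter height.

Minimal ethanol medium leaves some cells strongly acidic. Despite similar tabulated pKa values, mNeonGreen dims in those cells while mScarlet-I stays bright. Their ratio falls, by an estimated threefold at pH 5, so a uniform promoter can occupy both high and low bins. Exchanging the colors only reverses this error.

Validate the red construct with a known stimulus, and exclude budding cells and doublets. Shift constitutive controls of both colors too, checking whether green splits and confirming that red tracks scatter and gives one normalized peak. Size is only an approximate reference for expression.

Retest interesting variants at four and eight hours in strains carrying pHluorin2 without mNeonGreen. Fit two Gaussians to violet-excited/blue-excited emission, then compare red/scatter between the groups. Extract library DNA without regrowing the bins, since acidic cells recover poorly.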